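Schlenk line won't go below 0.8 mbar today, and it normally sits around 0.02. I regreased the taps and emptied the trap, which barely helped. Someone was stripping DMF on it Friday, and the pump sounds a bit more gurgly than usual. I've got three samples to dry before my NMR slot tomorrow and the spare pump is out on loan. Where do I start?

Your best bet is DMF in the pump oil, which would explain both the gurgling and the poor vacuum. An oil change should get you drying today.

First, connect the gauge directly to the pump. If it still reads near 0.8 mbar, the problem is at the pump, whereas 0.02 points to the line. Check the sight glass too. Cloudy or discoloured oil, or a raised level, suggests solvent. Low oil also gurgles and needs topping up.

If it's the pump, drain it while warm, switched off and vented, wearing gloves and treating the oil as DMF waste. Flush with fresh oil, drain and refill. Then run it for 30 to 60 minutes with the inlet closed, gas ballast open and exhaust going to the hood. Close the ballast before reading the pressure. If you have no oil, ballast for two or three hours, although DMF clears slowly. If two changes don't help, check with another gauge before booking a service.

If the pump is fine alone, reconnect the hose, trap and manifold in turn until the pressure jumps. Suspect the trap seal and cracked hose ends first, and reseat or trim them. Residual DMF in the tubing is also possible. When you isolate the line, a leak gives a steady pressure rise, while solvent levels off and calls for cleaning. Keep liquid nitrogen off the trap until you've excluded a leak, because it can condense oxygen.

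Your NMR slot is probably safe either way, since 0.8 mbar will remove ordinary volatile solvents overnight. Dry just 5 to 10 mg of each sample as a thin film, at 30 to 40 °C if they're stable. Evaporating once or twice from a little CDCl3 helps shift stubborn ethyl acetate. For future DMF stripping, add a second cold trap and ballast the pump afterwards.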